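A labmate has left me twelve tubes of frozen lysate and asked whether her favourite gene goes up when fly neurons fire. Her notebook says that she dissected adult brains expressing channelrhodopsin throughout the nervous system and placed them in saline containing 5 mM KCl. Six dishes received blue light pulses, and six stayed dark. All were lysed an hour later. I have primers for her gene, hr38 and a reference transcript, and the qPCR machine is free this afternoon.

An hour would worry me if high KCl, around 85–90 mM, had been the stimulus. Dissected fly brains respond slowly to that treatment, showing mostly stress genes at 60 minutes, so I would want about 90. But 5 mM is an ordinary saline concentration, and she drove firing with light. An hour suits optogenetic stimulation even in dissected brains, so these samples are appropriately timed. I'll extract the RNA, normalize to the reference, check that hr38 rose clearly, and compare her gene between lit and dark dishes as usual.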